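A filter meant to clear oyster herpesvirus from a sample should leave a harmless liquid. Yet one that removes most of the virus can leave a filtrate about as lethal to injected oysters as the original, probably because the smaller dose still produces maximal mortality. In general, an outcome that needs little input says little about how much has gone.

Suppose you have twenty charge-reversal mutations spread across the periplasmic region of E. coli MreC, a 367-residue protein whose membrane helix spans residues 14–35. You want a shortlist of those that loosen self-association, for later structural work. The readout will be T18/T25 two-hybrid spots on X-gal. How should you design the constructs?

Here too, a quantity will be judged through an outcome that can top out.

| Filtration | Two-hybrid |
|---|---|
| Viral dose | Self-association |
| Filter | Mutation |
| Injection into susceptible oysters | Testing full-length fusions |
| Unchanged mortality | Unchanged blue |

With full-length MreC, expect real defects to be missed, perhaps leaving your shortlist empty. The match may be imperfect: anchoring could saturate the reporter, but periplasmic partners could also bridge the fusions. Moving the domain addresses both possibilities.

**What to do.** Remove the anchor and express residues 33–367 in the cytoplasm, adding no signal peptide. Attach T18 and T25 at the N-terminus, with each mutation in both. Verify a strong wild-type signal against empty vectors, then compare spots overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Shortlist mutants that lose colour but remain intact on an immunoblot.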